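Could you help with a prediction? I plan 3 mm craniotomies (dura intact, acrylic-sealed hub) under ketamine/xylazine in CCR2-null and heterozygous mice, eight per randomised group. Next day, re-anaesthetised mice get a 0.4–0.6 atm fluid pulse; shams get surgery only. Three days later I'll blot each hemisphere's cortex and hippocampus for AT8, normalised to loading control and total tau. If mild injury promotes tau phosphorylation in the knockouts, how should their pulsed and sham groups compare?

Fluid percussion was developed in larger animals, and its sham assumes that opening the skull barely disturbs the brain. A mouse skull is only a few tenths of a millimetre thick, and a 3 mm window spans much of one hemisphere. Cutting, heat and hub placement can injure and inflame the cortex even with the dura intact.

To obscure your comparison, that injury need only rival the pulse. This is plausible, because 0.4–0.6 atm is very mild, and surgery precedes it by just a day. If knockouts respond to mild injury by phosphorylating tau, they should respond to the surgery too.

Anaesthetic hypothermia also raises AT8, but reverses on rewarming, so the extra anaesthetic should not matter three days later. Just avoid cooling at harvest.

I would expect raised AT8 in both knockout groups, especially on the operated side, with pulsed mice similar to or only slightly above shams. Both may exceed the heterozygotes, but a flat pulsed-versus-sham comparison would not refute your hypothesis. Add anaesthesia-only mice of both genotypes to separate surgical injury from baseline genotype differences, since the opposite hemisphere is not a reliably uninjured control.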